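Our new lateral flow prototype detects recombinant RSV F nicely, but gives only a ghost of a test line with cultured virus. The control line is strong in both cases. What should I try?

Most likely the culture contains much less accessible F than your recombinant standard. A respectable infectious titer can still mean little protein, and much of RSV stays attached to cells. Intact particles and debris can also get trapped in the pads. The strong control line only tells you that the strip flows and the conjugate releases.

I'd work through these in order:

1. Release the antigen. Mix the virus with running buffer containing 0.5 to 1% Triton X-100 for five to ten minutes, and try scraped infected cells as well as supernatant. Include recombinant F in the same buffer to check that your antibodies tolerate it.
2. Check the amount. Titrate recombinant F to find your detection limit, then estimate F in the culture by Western blot against that standard. If it's too low, harvest at extensive cytopathic effect or concentrate the sample.
3. Check conformation and strain. Stabilized prefusion F stays prefusion, whereas viral F converts during storage, heating and sometimes extraction. Sonication or a few days in the fridge can leave little for a prefusion-specific antibody to bind, at least with strain A2. Test prefusion and postfusion protein, along with unsonicated virus from subgroups A and B, harvested that day at around 60 hours after infection. If only one form works, choose antibodies that bind both, such as those against sites II and IV. Also confirm that neither antibody recognizes the recombinant tag or trimerization domain.
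4. Rule out the medium. Spike a modest amount of recombinant F into uninfected culture supernatant. If the line weakens, dilute or exchange into running buffer.

The quickest first experiment is to run virus neat, at 1:10 and at 1:100, with and without detergent, alongside that spike. Improvement with detergent points to accessibility, while a weak spike points to interference. A stronger line on dilution suggests interference or, less likely, a hook effect.

If nothing helps, run the same virus on a commercial RSV strip. A strong result there means I'd rescreen antibody pairs against extracted virus, or consider the abundant N protein as the target.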